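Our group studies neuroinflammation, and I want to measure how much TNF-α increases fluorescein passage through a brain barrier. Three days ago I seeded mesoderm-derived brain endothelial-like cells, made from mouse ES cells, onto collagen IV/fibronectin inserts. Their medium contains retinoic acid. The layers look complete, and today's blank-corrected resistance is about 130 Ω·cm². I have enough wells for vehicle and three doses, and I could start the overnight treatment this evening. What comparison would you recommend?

Hold the cytokine until about day 7. Your reading is ordinary for day 3, and it should rise two- to threefold. Unlike many human iPSC cultures, which peak near 48 hours, these cells are still building their barrier. Treating tonight would give you leaky controls and confuse damage with delayed maturation.

Keep the inserts, since your coating supports much tighter layers than laminin-511 does. Replace the medium every day, keeping retinoic acid at 10 µM, and log (resistance − blank) × area. When successive readings level out, distribute comparable inserts among the four groups. Fit both treatment and measurement within the plateau, around days 5–10.

Require 300 Ω·cm² before treatment only, because a later fall is part of your result. That threshold was meant for antibodies, and the timing comes from one line, so check that untreated fluorescein Pe is around 2 × 10⁻⁵ cm/min.

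Calculate Papp = flux/(area × donor concentration), with flux as amount per minute, then 1/Pe = 1/Papp − 1/Pblank using a cell-free filter. Compare every dose with same-day vehicle.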